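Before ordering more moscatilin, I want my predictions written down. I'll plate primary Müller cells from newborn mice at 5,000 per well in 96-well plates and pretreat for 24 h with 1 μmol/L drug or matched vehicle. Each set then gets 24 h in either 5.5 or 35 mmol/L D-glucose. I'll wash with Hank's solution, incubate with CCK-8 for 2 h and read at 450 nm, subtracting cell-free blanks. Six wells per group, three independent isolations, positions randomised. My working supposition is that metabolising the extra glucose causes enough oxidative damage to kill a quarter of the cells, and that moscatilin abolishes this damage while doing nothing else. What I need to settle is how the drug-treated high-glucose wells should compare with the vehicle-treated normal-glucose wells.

The drug-treated high-glucose wells should read about the same as the vehicle-treated normal-glucose wells. Setting that control to 100% after blank subtraction, I predict roughly 100% for drug in normal glucose, 75% for vehicle in high glucose and 100% for drug in high glucose.

CCK-8 reports dehydrogenase activity, which approximately tracks living cell number under common assay conditions. If oxidative damage accounts for the lost quarter and moscatilin prevents all of it, those cells survive and contribute their usual signal. A drug that does nothing else gives no reason for an overshoot. Washing removes the treatment media, and I will use the same fresh assay medium in every well.

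Could the osmotic load leave a deficit that the drug cannot rescue? The extra glucose adds about 30 mOsm/L, roughly a tenth of the medium's osmolarity. Müller cells regulate their volume well, and such a modest rise for 24 hours is unlikely to cost an appreciable number of them. It does not change my prediction.

I will average the six wells in each group, normalise within each isolation and treat the three isolations as my replicates. Full rescue should appear as a gain of about 25 percentage points over high-glucose vehicle, with the rescued wells scattering around the normal-glucose control.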